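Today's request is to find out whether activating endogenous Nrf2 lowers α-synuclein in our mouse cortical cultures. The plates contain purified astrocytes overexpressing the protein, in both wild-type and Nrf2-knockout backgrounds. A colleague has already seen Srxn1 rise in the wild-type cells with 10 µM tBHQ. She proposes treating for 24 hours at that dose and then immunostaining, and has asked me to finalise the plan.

Is there any reason to distrust tBHQ here? It misleads in cortical neurons, which repress Nrf2 and have weak antioxidant defences. Even once trichostatin A has lifted that repression, 10 µM tBHQ can turn on target genes without reducing α-synuclein, possibly because the stress it causes works against the benefit. For neurons I would compare Jun induction at matched Nrf2 activation, and probably end up with nanomolar CDDO-TFEA.

These plates hold purified astrocytes, though. They express Nrf2 already, and they do lower α-synuclein in response to 10 µM tBHQ. The neuronal vulnerability is absent, so I have no need for trichostatin A or an activator comparison. Her plan is right, and I will run it this way.

1. I will assign wells of each genotype to vehicle or 10 µM tBHQ, keeping the solvent concentration equal and repeating across independent culture preparations.

2. At 8 hours I will collect RNA from sister wells and check that Srxn1 responds in this batch of wild-type cells.

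3. At 24 hours I will fix the remaining wells and stain for α-synuclein, an astrocyte marker and nuclei.

4. I will image with constant settings, blind to treatment, and record α-synuclein per cell along with the usual cell counts.

5. I will express each treated value relative to its own vehicle control, then compare that response between genotypes, treating each preparation as one replicate.

A reduction in wild-type astrocytes that disappears in the knockout will mean that endogenous Nrf2 lowers α-synuclein in these cells. I will describe it as a change in protein burden, because staining does not measure turnover, and keep the claim to astrocytes. I can tell her to go ahead with the tBHQ we have.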